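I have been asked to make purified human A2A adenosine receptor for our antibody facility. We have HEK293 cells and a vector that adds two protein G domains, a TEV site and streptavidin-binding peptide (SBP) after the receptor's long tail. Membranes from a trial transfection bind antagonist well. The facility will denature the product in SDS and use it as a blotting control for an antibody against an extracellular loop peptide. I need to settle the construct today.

The usual choice is to tag the tail, and its flaw is that a bulky cassette then sits on the side where G proteins bind. On A2A, that can cost roughly twentyfold in agonist potency for cAMP while antagonist binding looks normal. If I were relating partners or modifications to agonist responses, I would move the cassette to the N-terminus and compare full cAMP curves with untagged receptor at similar expression.

This protein, though, will be a denatured band on a blot. Nothing depends on its ever having signalled, and the loop epitope is untouched. I will use the vector we have.

I will confirm that the order is receptor, SBP, TEV site and protein G, so that cleavage leaves SBP attached. Then I will solubilise membranes in 0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 5:1, clarify and dilute to 0.1%. IgG capture, TEV release, streptavidin capture and biotin elution follow. Untransfected cells processed alongside will show whether the band really comes from my construct.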